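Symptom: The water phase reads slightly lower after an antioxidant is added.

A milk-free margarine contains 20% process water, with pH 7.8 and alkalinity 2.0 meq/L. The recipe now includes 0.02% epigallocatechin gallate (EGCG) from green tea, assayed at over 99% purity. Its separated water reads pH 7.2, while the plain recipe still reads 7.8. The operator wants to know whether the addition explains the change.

Calculating from the named compound misleads when that compound is only a small part of a formulated extract. The remainder may contain acid and take the pH two or more units below the prediction. This material is over 99% EGCG, so there is no such remainder, and an ordinary weak-acid calculation is appropriate.

1. Find the aqueous concentration. Dividing 0.02% by the water fraction of 0.20 gives about 1 g/L, assuming the EGCG stays in the water. With a molar mass of 458 g/mol, this is 2.2 mmol/L.

2. Account for the water's buffering. At pH 7.8, nearly all the alkalinity is bicarbonate. Using a pKa of 6.35, bicarbonate and dissolved carbon dioxide together come to about 2.07 mmol/L.

3. Write the ionised fraction of each acid as 1/(1 + 10^(pKa − pH)). A first pKa of about 8 is adequate for a rough treatment of EGCG.

4. Solve for the pH. Adding the un-ionised catechin leaves total alkalinity unchanged, so 2.07 times the bicarbonate fraction plus 2.2 times the ionised EGCG fraction must equal 2.0. At pH 7.1, the two terms are about 1.76 and 0.25, which satisfies the balance.

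5. Compare this with the reading. The approximate pKa, exchange of carbon dioxide with air and some loss of catechin to the oil-water interface can shift the answer by a few tenths. A reading of 7.2 agrees well with the predicted 7.1.

6. Complete the routine record. Note the meter calibration, and check that both margarines were melted at 80 °C until they separated and that their water was read at room temperature.

The weak acidity of EGCG explains the change, and no corrective action is needed. Accept the reading and use it as the expected value for this recipe. Repeat the calculation if the dose or the water's alkalinity changes.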